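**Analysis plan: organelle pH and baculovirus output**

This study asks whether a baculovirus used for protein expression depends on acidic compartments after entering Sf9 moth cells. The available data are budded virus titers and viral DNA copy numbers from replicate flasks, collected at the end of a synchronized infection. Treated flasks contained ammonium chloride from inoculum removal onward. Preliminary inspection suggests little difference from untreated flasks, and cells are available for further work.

Every treated flask began its exposure at the same early moment. These data therefore estimate the effect of that schedule alone, and could miss strong inhibition by a dose first given during exponential accumulation. Such a reversal has limited support, from an unrelated virus, so we will test for it directly.

**Additional data.** Using our own growth curve, we will start separate flasks after adsorption, ahead of the rise, at several closely spaced points within it, at its end and on the plateau. Each will have a mock-treated partner, a sample taken at dosing and a common harvest.

**Primary analysis.** We will report log10(treated/control), with confidence intervals, for titer and DNA at each start. Starts will not be pooled, since averaging would dilute a brief effect. A harvest value below the dosing sample will indicate loss of existing material.

**Interpretation.** Greater inhibition at a later start will define a drug-sensitive window. Attribution to pH will require vesicle measurements under both schedules and agreement with bafilomycin. A negative conclusion will require negligible effects at all starts with verified neutralization.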